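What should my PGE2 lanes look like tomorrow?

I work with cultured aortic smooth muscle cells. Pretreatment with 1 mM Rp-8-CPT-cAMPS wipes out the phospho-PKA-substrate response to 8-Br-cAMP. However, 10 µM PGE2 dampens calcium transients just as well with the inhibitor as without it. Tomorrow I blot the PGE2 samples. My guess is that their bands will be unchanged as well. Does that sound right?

I would bet on weaker bands that still exceed the unstimulated level. Your calcium assay and your antibody have different margins of safety. A small, strongly activated pool of PKA may be enough to dampen calcium fully. The antibody also sees targets of all the other pools, where competition with cAMP can reduce phosphorylation.

To measure the loss, match the analog and PGE2 doses for band intensity, then normalize each lane for loading and subtract its basal control. Divide the increase with inhibitor by the increase without it, and subtract that ratio from one. Expect nearly one for the analog and an intermediate value for PGE2.

Next, titrate PGE2 in the calcium assay. The antagonist may move the curve a few fold to the right while sparing the plateau, which you would miss at 10 µM. Running cAMP assays and blots at those same doses will show how much reserve each has.

The evidence behind this pattern is narrow, so let your own replicates determine the size of the reduction.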